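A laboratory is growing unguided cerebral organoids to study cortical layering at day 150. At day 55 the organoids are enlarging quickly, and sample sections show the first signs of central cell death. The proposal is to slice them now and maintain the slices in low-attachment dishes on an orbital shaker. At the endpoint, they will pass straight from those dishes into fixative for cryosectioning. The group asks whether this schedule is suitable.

The right time to section an organoid depends on where the tissue will end up. When slices must adhere to coated glass and sprout, days spent floating can leave them unable to stick. For that purpose, one cuts on plating day, allows 1–3 hours of recovery and tolerates a dead core, which tends to drop out.

Here the slices remain suspended until fixation. They never need to attach while alive, so the laboratory should slice now, as proposed. Thinner tissue shortens the distance that oxygen and nutrients must diffuse and helps preserve the interior. Leaving the organoids whole would allow three more months of necrosis with nothing gained in return.

Embed the organoids in 3% low-melt agarose and section them on a vibratome in ice-cold buffered saline, using the laboratory's usual thickness for suspension culture. Transfer the slices to medium with a wide-bore tip, let them recover, and maintain them on the shaker with regular feeding. Inspect occasional samples for central cell death as the tissue thickens, and fix at day 150.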